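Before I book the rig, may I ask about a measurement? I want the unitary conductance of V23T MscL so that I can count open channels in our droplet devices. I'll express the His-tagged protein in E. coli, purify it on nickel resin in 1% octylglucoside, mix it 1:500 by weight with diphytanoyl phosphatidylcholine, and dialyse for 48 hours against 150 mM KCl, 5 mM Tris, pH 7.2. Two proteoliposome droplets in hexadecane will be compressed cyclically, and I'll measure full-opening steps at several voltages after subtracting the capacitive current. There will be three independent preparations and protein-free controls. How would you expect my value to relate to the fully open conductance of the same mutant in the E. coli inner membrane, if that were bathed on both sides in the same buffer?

Carrying a conductance over from a reconstituted membrane relies on the protein forming the whole pore, surviving purification and needing no partner or particular lipid to reach its open structure. MscL meets those conditions unusually well. It is a robust, self-contained channel whose open pore is roughly 3 nm wide, so conductance depends mostly on that geometry and the solution's conductivity.

Octylglucoside and diphytanoyl phosphatidylcholine could still alter its behaviour. Lipid thickness, packing and residual detergent can shift the opening tension and dwell times. However, a 20% conductance change would require something like a 10% or greater change in open diameter, or a substantial change in local ion concentration. Octylglucoside dialyses readily, and the missing bacterial surface charge should matter only modestly for a wide, weakly selective pore in 150 mM salt. I'd expect gating to differ much more than the fully open level.

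The recording method, inherited from small patches, also assumes that the electronics can resolve each opening. A droplet bilayer has far more capacitance, and V23T visits brief substates, so clipped or partial events could lower your estimate. As a rough example, 300 pF with 1 MΩ in series gives a 0.3 ms response time. That resistance is negligible beside a channel of about 600 MΩ, and plateaus lasting a few milliseconds will reach their proper height. Measuring flat-topped full openings, as you intend, deals with this.

Your value should match the inner-membrane conductance in the same buffer closely, probably within roughly 10 to 20%. I'd estimate 1.5 to 2 nS, below the familiar 3 nS or so obtained in more conductive patch solutions. Go ahead and book the rig. The value is suitable for counting channels in that buffer, bearing in mind that total conductance divided by it gives fully open equivalents when substates contribute.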